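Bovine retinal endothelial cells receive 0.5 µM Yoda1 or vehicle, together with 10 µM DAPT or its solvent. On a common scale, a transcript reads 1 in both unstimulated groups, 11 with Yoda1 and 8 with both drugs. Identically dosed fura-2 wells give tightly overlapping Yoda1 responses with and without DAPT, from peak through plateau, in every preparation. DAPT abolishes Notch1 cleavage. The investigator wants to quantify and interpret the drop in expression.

The usual approach assigns whatever DAPT removes to the step it inhibits, and its flaw is that the input may change too. DAPT can lower Yoda1-evoked calcium entry by something like 30%, although how widely this holds is uncertain.

To see when that matters, write induction as R(C, g), where C is the calcium signal and g indicates active γ-secretase. The experiment compares R(C with vehicle, 1) against R(C with DAPT, 0). If C differs, two causes are mixed, and a calcium-sparing inhibitor such as GI254023X is needed to separate them.

Here the matched traces overlap throughout. Their net areas are therefore equal, and calcium loss, 1 − (DAPT area / vehicle area), is effectively zero. The standard calculation can proceed:

Fraction removed = 1 − (8 − 1)/(11 − 1) = 0.30.

Report that DAPT removes 30% of induction at unchanged calcium entry, with uncertainty across preparations. No adjustment or Yoda1 titration is needed. The result supports a γ-secretase contribution, although that enzyme has other substrates and naming Notch1 would take a knockdown.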